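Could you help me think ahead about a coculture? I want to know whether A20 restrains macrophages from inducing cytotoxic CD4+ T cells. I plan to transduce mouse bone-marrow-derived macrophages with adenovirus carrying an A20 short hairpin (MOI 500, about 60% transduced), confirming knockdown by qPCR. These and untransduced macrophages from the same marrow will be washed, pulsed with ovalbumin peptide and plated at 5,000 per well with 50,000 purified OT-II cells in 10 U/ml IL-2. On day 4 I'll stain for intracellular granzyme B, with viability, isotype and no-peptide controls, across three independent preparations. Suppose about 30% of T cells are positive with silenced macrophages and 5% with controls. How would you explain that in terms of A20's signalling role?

I'll start with what differs between the wells. A20 terminates NF-κB signalling by acting on ubiquitinated adaptors such as TRAF6 and RIP1, so losing it could prolong costimulation and cytokine output, favouring granzyme B. But only the silenced macrophages have met adenovirus.

At MOI 500, each 5,000 macrophages were offered 2.5 million infectious units, and perhaps ten or more times as many particles, against none for controls. About 3,000 are transduced, and the other 2,000 were exposed too. Adenoviral DNA triggers TLR9 and cGAS, inducing type I interferon and costimulatory molecules within hours. Washing removes free virus but leaves that activation, which can overlap the first day or two of priming. With ten T cells per macrophage, an activated minority could influence the whole well.

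Could that cover a 25-point gap? I think so, since type I interferon promotes granzyme B and resting macrophages prime poorly. Assuming 200 µl, there are only about 2 units of added IL-2, which proliferating cells could deplete, magnifying any early advantage. A20 also brakes induced signalling, so the virus may supply the very stimulus that knockdown amplifies. None of the listed controls separates these effects.

I would therefore read 30% versus 5% as the effect of virus plus hairpin, with A20's share unknown. I'd add a non-targeting hairpin adenovirus matched for dose and transduction, and ideally a second A20 hairpin. If the control vector gives near 5%, the A20 explanation is supported. If it gives near 30%, transduction explains the result, and anything between leaves only the excess attributable to silencing.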